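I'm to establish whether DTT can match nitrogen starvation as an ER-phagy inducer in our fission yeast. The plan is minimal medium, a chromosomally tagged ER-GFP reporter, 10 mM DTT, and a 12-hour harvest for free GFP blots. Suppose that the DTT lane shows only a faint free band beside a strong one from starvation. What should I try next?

I'd be tempted to raise the dose. But I'm applying a broad stress and relying on the stressed cells' own enzymes to report back. If those falter, a vigorous response will look feeble. I remember that leukaemia cells given a blocker of protein lipidation switch on their differentiation genes yet show little of the surface markers, probably because shipping to the membrane fails.

My vulnerable step is cleavage in the vacuole, which DTT can inhibit. More DTT might only deepen the problem, and I'd write off a good inducer. The blot could even have the order backwards, although support for that is sparse and protease inhibition is only the likely explanation.

So I'll switch to a readout without proteolysis. I'll split *fsc1Δ* cells, which accumulate unfused autophagosomes, into untreated, DTT and starved cultures, and fix at 12 hours for electron microscopy. Then I'll count double rings, meaning autophagosomes with membrane cargo, in over 50 cells each. More rings despite less cleavage would point to impaired degradation. For any budding yeast follow-up I'll image vacuolar delivery, since DTT bypasses autophagosomes there.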